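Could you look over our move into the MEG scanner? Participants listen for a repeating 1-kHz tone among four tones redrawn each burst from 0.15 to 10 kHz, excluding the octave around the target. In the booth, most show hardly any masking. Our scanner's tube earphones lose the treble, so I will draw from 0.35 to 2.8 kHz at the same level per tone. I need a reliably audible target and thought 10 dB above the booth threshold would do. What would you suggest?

Remeasure thresholds before scanning, because that target could go unheard. Nearby energy rises only about 4 dB, but with all the random tones inside three surrounding octaves, the target stops standing out. Budget for a rise near 20 dB, particularly in your best listeners, though that figure is not firmly established.

Using the tube earphones, first measure threshold with the four tones within a third of an octave of 1 kHz, preserving level and timing. Expect your new masker to give a similar value. Start its staircase above that, and set the scanning level from the result.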